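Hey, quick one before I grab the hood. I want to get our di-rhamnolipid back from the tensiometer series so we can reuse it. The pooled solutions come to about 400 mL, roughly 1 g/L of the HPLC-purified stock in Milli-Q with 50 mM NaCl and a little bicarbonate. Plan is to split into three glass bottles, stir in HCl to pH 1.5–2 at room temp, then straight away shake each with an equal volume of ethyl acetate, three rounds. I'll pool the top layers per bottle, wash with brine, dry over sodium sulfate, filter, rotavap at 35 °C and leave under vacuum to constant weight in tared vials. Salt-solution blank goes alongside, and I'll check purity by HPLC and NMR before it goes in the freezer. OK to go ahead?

You have roughly 400 mg to recover, or about 0.6 mmol, so the first question is whether it will all protonate and dissolve. With a pKa around 5.5, di-rhamnolipid will be almost entirely the free acid at pH 2. Each bottle holds about 130 mg and sees about 400 mL of ethyl acetate overall, so solvent capacity is ample. Even a modest partition coefficient of five would recover over 99 percent in three rounds. Water will dissolve roughly a tenth of the first portion, which hardly changes that.

The bicarbonate will consume some acid, but you are adjusting to a measured pH. Assuming a few millimolar, it yields only around 10 to 20 mL of carbon dioxide per bottle, much of which stays dissolved. Stirring before capping and ordinary venting will handle that. Emulsions are possible with a surfactant, but protonation, salt and the brine wash all favor separation.

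Acid could cleave the ester or the rhamnose linkages, but at 10 to 30 mM HCl and room temperature, substantial hydrolysis should take days or longer, whereas extraction takes minutes. The solvent will hydrolyze slightly too, giving traces of volatile acetic acid. Very little HCl should follow into the organic layer, and washing and drying before evaporation at 35 °C leave little chance of concentrating aqueous acid onto the product.

For the final weight, the starting solution contains about 1.2 g of NaCl, three times the product mass, but it is barely soluble in dried ethyl acetate. Your blank will show general salt or solvent residue, while constant weight and NMR cover solvent trapped in the syrup. HPLC should reveal mono-rhamnolipid or other breakdown products. You will recover the free acid, which should redissolve in your bicarbonate solution as usual.

Yes, go ahead as planned. I am confident that the risks of degradation and poor recovery are low with these amounts and contact times, and your existing checks should catch the plausible problems before reuse.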